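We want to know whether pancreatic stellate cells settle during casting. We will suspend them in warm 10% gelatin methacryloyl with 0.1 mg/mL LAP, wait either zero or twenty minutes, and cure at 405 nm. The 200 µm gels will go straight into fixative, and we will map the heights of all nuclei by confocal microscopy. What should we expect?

People usually worry about missing deep nuclei, but a clear gel this thin is within confocal reach. More interesting is that your cells undergo a reactive treatment before measurement, since damage from handling often gets read as biology. Certain yeast mutants, for example, die during dilution in saline, probably osmotically, and so give misleadingly low colony counts.

LAP plus light can kill stellate cells too, probably through radicals, and week-long cultures benefit from N-acetylcysteine pretreatment. To mislead you, though, the injury would have to alter what you score. Your cells are locked in place by curing and fixed immediately, and a doomed cell's nucleus marks its height as well as a healthy one's.

Go ahead as written. Expect a roughly even distribution with immediate curing. If settling matters over twenty minutes, the delayed gels will show nuclei shifted towards the bottom, and you can take that shift at face value.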